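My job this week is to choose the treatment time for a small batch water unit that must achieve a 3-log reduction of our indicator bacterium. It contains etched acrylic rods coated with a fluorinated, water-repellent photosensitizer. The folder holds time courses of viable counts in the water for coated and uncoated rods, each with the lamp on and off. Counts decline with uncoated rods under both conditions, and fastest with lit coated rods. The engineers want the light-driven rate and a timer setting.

These counts fall whenever cells die or leave the water for a surface, and the surface differs between my runs. Etched acrylic can collect many cells, while a fluorinated coating may collect almost none. If I subtracted the uncoated curve, I could remove adhesion that the real unit lacks, underestimate its rate and specify needlessly long cycles.

So I will calculate L = log10(initial count / count at time t) for every run. Assuming independent losses, the photosensitized part is:

P = [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]

If the coated dark curve is flat and the bare curves agree, the whole lit decline belongs to the sensitizer. I must check that, since reduced adhesion rests on thin evidence. A substantial coated dark loss would mean recovering attached cells and comparing total survivors.

If P rises linearly with slope k, the provisional setting is 3/k. Underestimating k by a third would lengthen each cycle by half. I will confirm the setting in the actual unit, including with fouled rods, because transport and fouling can change the rate.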